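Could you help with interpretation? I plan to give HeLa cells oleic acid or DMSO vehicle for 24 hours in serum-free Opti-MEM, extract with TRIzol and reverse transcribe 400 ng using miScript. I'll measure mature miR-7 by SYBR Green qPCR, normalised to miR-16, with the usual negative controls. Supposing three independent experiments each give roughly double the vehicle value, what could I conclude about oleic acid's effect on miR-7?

Your measurement is a ratio, so the main alternative is that miR-16 fell. Oleic acid could affect the processing of other miRNAs, but to explain the whole result it would have to halve mature miR-16 within 24 hours. That RNA is abundant and generally long-lived, so even with about one cell division diluting it, this would take something close to a shutdown of production or much faster decay. A modest drift is more plausible, and that would alter the size of the effect without removing it. Because you reverse transcribe a fixed 400 ng, your raw data provide a check: miR-7 should appear about one cycle earlier while miR-16 barely moves.

Without serum to bind it, oleic acid can also injure cells at high doses. That would matter if treated wells showed obvious detachment or much lower RNA yields, but it is otherwise a weak explanation for a consistent doubling.

You could reasonably conclude that oleic acid raises mature miR-7 about twofold, relative to miR-16, in HeLa cells under these conditions. The experiment would not distinguish increased transcription, processing or stability, so a claim about mechanism would need measurements of the primary and precursor transcripts as well.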